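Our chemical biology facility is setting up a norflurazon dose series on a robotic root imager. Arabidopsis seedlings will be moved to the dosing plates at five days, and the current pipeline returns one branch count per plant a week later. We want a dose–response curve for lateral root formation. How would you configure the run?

Build two curves, one for root present before dosing and one for root added afterwards. Blocking phytoene desaturase can increase lateral number on the first, apparently through a short-lived auxin rise, while cutting it on the second. Your single count could therefore look flat at active doses. A curve for new growth alone would miss the stimulation, and density would add the effect of stunting.

Have the robot image immediately after transfer and store each tip position as a fixed boundary. Image every 24 hours, assigning each emerged lateral to a zone by where it joins the primary root. At every dose, plot each zone's count against its own solvent baseline, and report zone lengths alongside. A rise in the older zone represents extra branches, because nothing has been divided by length.

Start with days three to four for the main readout, since a week blends the early response with prolonged carotenoid shortage. That window comes from one fluridone setup, so confirm it in a pilot run with your compound.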